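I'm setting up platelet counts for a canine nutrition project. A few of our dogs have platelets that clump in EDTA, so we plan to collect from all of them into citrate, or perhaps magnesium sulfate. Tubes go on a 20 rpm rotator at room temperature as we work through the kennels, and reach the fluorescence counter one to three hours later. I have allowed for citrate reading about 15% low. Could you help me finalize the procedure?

Take the rotator out of the procedure. Gentle turning clumps platelets in both anticoagulants, and fluorescence counting cannot recover them. In human citrate blood, expect three hours of rotation to remove about 30% of the count, twice your allowance. Magnesium sulfate holds steady upright but loses a similar share when rotated. Healthy dogs could therefore look thrombocytopenic.

Use EDTA for dogs whose platelets tolerate it. For the others, count citrate immediately and multiply by 1.1 for dilution, or choose magnesium sulfate if tubes must wait. Stand them upright, inverting only at collection and just before counting.

The human figures rest on limited evidence and may not transfer to dogs, so check your procedure:

1. Collect paired tubes, including some from dogs with EDTA clumping. Rotate one and leave the other still.
2. Count both in duplicate at baseline, 15 minutes, and one, two and three hours.
3. Calculate 100 × (later − baseline) / baseline for each tube.
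4. Accept only tested durations where the confidence interval for the typical change fits within your allowable bias, such as ±4.5%.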